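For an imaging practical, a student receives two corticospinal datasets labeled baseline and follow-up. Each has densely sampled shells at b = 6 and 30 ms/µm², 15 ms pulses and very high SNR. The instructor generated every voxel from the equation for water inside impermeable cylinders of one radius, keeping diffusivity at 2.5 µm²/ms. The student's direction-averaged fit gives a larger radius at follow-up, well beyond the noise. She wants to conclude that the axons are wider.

Question 1. Under what circumstances would her conclusion be unsafe?

It would be unsafe if something besides axons retained signal at strong diffusion weighting. In tissue, glial processes may enlarge the radii from both the spherical mean and the spherical variance, ordinarily the former more. Repeating the scan would simply repeat that bias, so one would test whether the two estimators agree.

Question 2. Does that concern apply to these datasets?

It does not. Every voxel was calculated from the same single-cylinder model she is fitting, so no glial or other unmodeled signal exists. Diffusivity is also fixed. She needs no second estimator to establish where the signal comes from.

Question 3. What should she calculate and report?

She should keep her usual fit, r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), where y is √b times each shell's normalized mean. The factor κ = 7γ²G²δ/(48D₀) uses the gyromagnetic ratio, gradient strength, pulse length and given diffusivity. Her pulses are long enough for radii of a couple of micrometers. She can report the increase, with its uncertainty, as widening of the modeled axons.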